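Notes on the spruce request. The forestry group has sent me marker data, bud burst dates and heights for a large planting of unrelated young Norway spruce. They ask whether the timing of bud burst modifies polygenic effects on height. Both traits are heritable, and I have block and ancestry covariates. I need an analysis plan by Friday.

Nobody randomized bud burst, so could tree size be modifying its genetics instead? Then each date would hide a term g×height, for some genetic value g. My interaction score would pick up g, and score times date would hold about g²×height. That would look convincing, replicate elsewhere and withstand robust standard errors, all while pointing backwards.

An additive score for date lacks that hidden term, so it belongs in my product.

I'll standardize the traits and use four fifths of the trees for two covariate-adjusted scans. Height ~ marker + date + marker×date gives weights for S_add and S_int, and date ~ marker gives weights for S_date. In the last fifth, I'll standardize those scores and test the product here, leaving observed date as a main effect:

height ~ S_add + date + S_int + S_int×S_date + covariates

Then I need the mirror analysis, with fresh scans, using 0.025 as each threshold.

Power worries me. If S_date hardly predicts date, I can't use this. The approach also rests mostly on simulations, so I'll simulate null and one-way interactions on these genotypes, with and without exposure-dependent noise, and analyse each both ways. At best I can report directional asymmetry, which falls short of a causal effect.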